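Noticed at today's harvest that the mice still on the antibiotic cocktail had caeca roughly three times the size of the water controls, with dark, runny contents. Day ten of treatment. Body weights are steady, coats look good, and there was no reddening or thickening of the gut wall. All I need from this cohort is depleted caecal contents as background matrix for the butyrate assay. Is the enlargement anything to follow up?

No, this is the expected response to an antibiotic cocktail, and a threefold enlargement by day ten is typical. With the fermenting bacteria gone, mucus and undigested carbohydrate accumulate and hold water, giving the same large caecum and dark, runny contents seen in germ-free mice. Steady weights, good coats and a normal gut wall leave nothing to chase. Any remaining mice can continue with routine checks.

For the matrix, pool the contents on ice, mix thoroughly and freeze weighed, single-use aliquots at minus 80 °C in tightly capped tubes. Keep mixing as you dispense, since the solids settle quickly. If you have more to harvest, open each caecum over a tared tube or dish, because the wall tears easily and the liquid is easy to lose.

Run an unspiked aliquot before building the curve, as butyrate should be very low but may still be measurable. If the samples are still separate, screen them first and leave out any high ones. A reagent blank will show whether a small peak comes from the matrix or the preparation, and standard addition will let you account for any true residual. Add the internal standard before extraction, ideally isotope-labelled butyrate if you are using MS.

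This material is wetter than normal caecal contents, so compare spike recovery once against contents from the water controls. If they agree within about 15 percent, go ahead and use the pool.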